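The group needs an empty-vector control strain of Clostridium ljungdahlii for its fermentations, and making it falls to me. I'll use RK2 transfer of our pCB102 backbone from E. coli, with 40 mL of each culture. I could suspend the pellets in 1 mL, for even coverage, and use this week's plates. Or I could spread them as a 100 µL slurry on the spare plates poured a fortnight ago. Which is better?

The standard worry is having too few cells for such an inefficient transfer, but 40 mL of each is a proper working amount.

The real difference is how much fluid will separate cells that have to touch. Being on the same plate doesn't ensure that partners stay in contact. They probably do so best once the fluid has drained into the gel and left them piled together.

My first option looks more careful, but it puts ten times the liquid on the less absorbent agar. With these two organisms, larger volumes and younger plates each reduce the yield. I don't know by how much in our hands, but I could wait a week for colonies and still have no control strain.

I'll take the slurry and the older plates, because drier matings give more transconjugants. The plates must be antibiotic-free and anaerobic. If they turn out to have been stored tightly sealed, I'll first give them a day or two unsealed and inverted at 37 °C. I'll loosen the recipient pellet in its own residual liquid, add the washed donor, and hold the total near 100 µL. Once spread, it gets 12–20 anaerobic hours at 37 °C, with no bag, to dry right down.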